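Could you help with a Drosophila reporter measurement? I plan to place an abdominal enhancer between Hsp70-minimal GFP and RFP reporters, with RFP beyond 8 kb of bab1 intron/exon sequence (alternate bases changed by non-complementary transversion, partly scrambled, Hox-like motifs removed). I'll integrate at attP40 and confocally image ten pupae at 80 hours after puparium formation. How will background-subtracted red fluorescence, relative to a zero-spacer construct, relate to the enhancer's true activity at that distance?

Red fluorescence reflects the RFP that has accumulated and matured in each cell, so it follows transcription over the preceding hours. Red proteins can mature slowly, but both constructs make the same protein in the same tissue and are imaged at the same age, so that delay largely cancels in the ratio. The same goes for the minimal promoter and the chromatin surrounding attP40. Both constructs also contain the nearby GFP promoter, so you are measuring how well the enhancer drives a distant promoter while a close one is available.

The one substantial difference is the spacer, which raises the question of whether it does anything besides add distance. Native bab1 sequence could, because that locus regulates abdominal expression. To distort your result, however, your version would need to retain or accidentally acquire a working enhancer, silencer or insulator. Changing every second base destroys essentially all the original binding sites, and you have also scrambled parts and removed Hox-like motifs. Short motifs will arise by chance in any 8 kb of DNA, but they are unlikely to form an element strong enough to dominate the signal. It is reasonable to treat this spacer as neutral.

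Compare the same abdominal segment in pupae of the same sex and transgene copy number, using identical, non-saturating settings. Ten pupae per construct should resolve a substantial change, and GFP will show that the enhancer is still active if red falls to background.

The red ratio should therefore be roughly proportional to the enhancer's true activity at 8 kb relative to its activity with no spacer. A ratio of 0.3 would mean about 30% of the output remains, while a signal at background would mean that any remaining activation is below your detection limit.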